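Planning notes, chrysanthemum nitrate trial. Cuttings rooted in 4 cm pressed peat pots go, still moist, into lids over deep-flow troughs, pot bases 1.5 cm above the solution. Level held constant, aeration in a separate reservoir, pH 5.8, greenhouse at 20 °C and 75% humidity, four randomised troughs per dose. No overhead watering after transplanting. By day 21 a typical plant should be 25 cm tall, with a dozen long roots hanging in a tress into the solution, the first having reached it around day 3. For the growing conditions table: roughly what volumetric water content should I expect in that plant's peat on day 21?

I need a water balance for the peat. A 4 cm block is about 64 mL and holds perhaps 45 to 50 mL of water when thoroughly moist. At 20 °C and 75% humidity, it might lose several millilitres a day, fewer once shaded. With nothing coming in, three weeks would leave it nearly dry, so the figure depends on whether anything crosses that 1.5 cm gap.

Splash won't, because the bubbles burst in a separate reservoir, and the constant level rules out occasional flooding. The air under the lid will be close to saturation, which slows drying from below, but vapour cannot keep peat wet. Roots could leak a little water into dry peat overnight, although I wouldn't count on that to match evaporation.

But I am picturing a bare block over water, and my day 21 block has a dozen roots hanging from it in a tress. Wettable roots lying against one another form narrow channels, like the strands of a wick. For roots somewhat under a millimetre thick, those channels should have effective radii of 0.1 to 0.3 mm, enough to lift water roughly 5 to 15 cm. I only need 1.5 cm. Over so short a path, even a few continuous channels could deliver tens of millilitres daily, comfortably above evaporation. Transpiration shouldn't empty the block either, since the plant can draw directly on its submerged roots.

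Could the peat turn water-repellent before the wick forms? It starts moist, the first root arrives around day 3, and others should follow within days, so I expect only a recoverable dip. Once connected, the block sits at just a few centimetres of suction, where pressed peat keeps most of its pores full.

I'll enter about 70% by volume, labelled as an estimate, with a plausible range of 60 to 80%. I'm fairly sure the typical block will be wet, though less sure of the exact number, and an occasional plant with splayed roots may run drier.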